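Yeast that fail to grow on guanidine might seem to need Hsp104, the protein-remodelling chaperone it inhibits. Yet at room temperature the customary dose can itself stop colonies forming, possibly by disturbing sterol synthesis. Deleting the gene tests whether Hsp104 matters at all.

Similarly, mirin blocks an enzyme that degrades reversed DNA replication forks, so extra forks seen after treatment are counted as saved from destruction. But mirin also affects a competing restart pathway, and may cause more forks to reverse in the first place.

In each case, a drug's whole effect is assigned to one of its actions.

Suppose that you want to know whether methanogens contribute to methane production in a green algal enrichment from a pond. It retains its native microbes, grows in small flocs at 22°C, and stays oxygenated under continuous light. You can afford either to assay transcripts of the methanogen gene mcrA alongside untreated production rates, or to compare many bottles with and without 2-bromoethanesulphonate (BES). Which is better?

The second option rests on one blocker in a system with several responsive parts, so any side action will enter the answer unnoticed.

| Blocker | Intended target | Other action | Possible error |
|---|---|---|---|
| Guanidine | Hsp104 | Toxicity when cool | Need overstated |
| Mirin | Fork degradation | Possibly more reversal | Degradation overstated |
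| BES | Methanogens | Possibly more methane from elsewhere | Contribution understated |

The last row comes from lake water, where BES can increase methane production in light and oxygen, even with no detectable methanogen activity. If your enrichment responds likewise, which is untested, stimulation could cancel successful inhibition. Extra replicates would only make the misleading zero more precise.

Choose the transcripts. You cannot delete a gene across a community as you can in yeast, so observe the methanogens directly. Sample untreated bottles, flocs included, at the start and end, and determine the detection limit. Absence in a sensitive assay supports a minor role. Expression indicates active methanogens, without measuring their share.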